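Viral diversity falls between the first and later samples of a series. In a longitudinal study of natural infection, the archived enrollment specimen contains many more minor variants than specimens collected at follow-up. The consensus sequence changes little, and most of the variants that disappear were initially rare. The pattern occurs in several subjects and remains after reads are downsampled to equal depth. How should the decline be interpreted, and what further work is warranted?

The decline should provisionally be treated as a technical difference between archived and follow-up specimens. Storage damage or low template input can inflate rare variants without changing the consensus, and downsampling equalizes reads, not the genomes sampled. A real decline is possible, but time point is currently confounded with specimen history.

The following work is warranted, in order:

1. Compare handling. Check storage time, freeze-thaws, specimen type, extraction, PCR cycles and sequencing batch. Enrollment diversity that tracks storage time or batch better than time since onset suggests artifact.

2. Examine the disappearing variants. Excess G to T suggests oxidation, while C to T may reflect deamination, though it is also common biologically. An even spread across codon positions and frequent stops favor error. Identical variants across subjects suggest systematic error or contamination.

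3. Check template input. Plot variant count against amplifiable copies per reaction. With only 100 templates, one reverse transcription or early PCR error can appear near 1%. Aim for at least 1,000 copies when calling at 3%.

4. Reanalyze at 1%, 3% and 5% thresholds, using sites covered at every visit. Compare nucleotide diversity within subjects, since it is less sensitive to rare errors than variant counts.

5. Resequence paired specimens from five or so subjects. Use duplicate extractions and amplifications, matched input, one batch and a clonal control. This is the most decisive test, because real variants recur at similar frequencies and random damage generally does not. Rerunning existing libraries would only reproduce their errors.

If the decline survives replication, consider purifying selection, a shrinking population during clearance, or treatment begun at enrollment. Preferential loss of nonsynonymous variants would support selection, while the stable consensus argues against a sweep by a new variant.

If no material remains, report the higher-threshold results, test the trend among follow-up visits alone, and state that the enrollment difference cannot be separated from handling.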